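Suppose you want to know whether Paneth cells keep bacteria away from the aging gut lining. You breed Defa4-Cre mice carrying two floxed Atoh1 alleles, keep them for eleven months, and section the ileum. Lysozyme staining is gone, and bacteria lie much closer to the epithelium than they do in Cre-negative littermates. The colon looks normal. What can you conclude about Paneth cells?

You can conclude little until you stain for goblet cells. In young adults this cross serves as a Paneth model, but by eleven months you should expect ileal goblet and enteroendocrine cells, which also need Atoh1, to be depleted. That normal colon offers no reassurance, because a constitutive Cre model can keep its regional specificity while losing its cell type specificity. The evidence is limited, so count lysozyme, MUC2 and chromogranin A cells per crypt-villus unit against littermates at this very age. If all three fall, your result concerns small intestinal secretory loss.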